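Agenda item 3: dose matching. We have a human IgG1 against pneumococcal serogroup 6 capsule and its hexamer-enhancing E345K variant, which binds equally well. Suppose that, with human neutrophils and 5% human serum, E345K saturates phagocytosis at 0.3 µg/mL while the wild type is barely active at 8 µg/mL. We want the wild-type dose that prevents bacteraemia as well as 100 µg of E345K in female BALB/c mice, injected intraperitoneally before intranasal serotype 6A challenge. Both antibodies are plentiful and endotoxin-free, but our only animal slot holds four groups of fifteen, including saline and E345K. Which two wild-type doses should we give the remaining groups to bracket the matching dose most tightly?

If we simply scaled from the neutrophil assay, we would have a gap of more than 27-fold and be injecting at least 2.7 mg of wild type. That figure compares saturation with barely detectable activity, so it isn't even a proper potency ratio. Before spending both groups up there, we should ask what in the assay produced it.

The serum is our complement source, and it is human and diluted to 5%. Those conditions strongly reward an antibody that recruits C1q efficiently, which is exactly what E345K improves. Our mice will supply undiluted complement with different classical pathway behaviour, so we cannot assume the advantage transfers. Human IgG1 also engages mouse Fc receptors well, and liver and spleen macrophages provide clearance that isolated neutrophils don't represent. Both should help the wild type catch up, as should agglutination, given equal capsule binding.

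Exposure points the same way. A 100 µg injection should give a mouse tens of micrograms per millilitre of plasma, already above the highest wild-type concentration quoted. The variant may be on its plateau there, with much of its extra potency unused. It could also clear somewhat differently, although that should matter little over a short challenge. Endotoxin is excluded as a source of nonspecific protection, and there is too little time for anti-human antibodies to influence early bacteraemia.

We should therefore expect some advantage to survive, but probably only a few-fold. Milligram doses risk giving us two fully protected groups and no lower bound. Equally, fifteen mice per group will barely distinguish neighbouring twofold doses on a yes-or-no endpoint, so about fourfold is the tightest useful spacing.

Let's give 150 µg and 600 µg of wild type, expecting the match at around 200 to 400 µg. We can be fairly confident that the gap will be much smaller than in vitro, but only moderately sure that this particular pair will enclose it.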